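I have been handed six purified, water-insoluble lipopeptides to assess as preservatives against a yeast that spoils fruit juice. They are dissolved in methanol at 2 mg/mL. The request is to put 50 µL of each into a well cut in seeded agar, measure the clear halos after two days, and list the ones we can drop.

A quick list could discard a working preservative. With hydrophobic peptides, a halo can peak at a small dose and disappear at ten times that amount, although limited solubility would predict a plateau. I will therefore load 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL. Around any hit I will add twofold steps in both directions, then report the lowest, best and highest active doses. Evidence for this behavior is narrow and may not extend to yeast, so my own series must settle it before I drop anything.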